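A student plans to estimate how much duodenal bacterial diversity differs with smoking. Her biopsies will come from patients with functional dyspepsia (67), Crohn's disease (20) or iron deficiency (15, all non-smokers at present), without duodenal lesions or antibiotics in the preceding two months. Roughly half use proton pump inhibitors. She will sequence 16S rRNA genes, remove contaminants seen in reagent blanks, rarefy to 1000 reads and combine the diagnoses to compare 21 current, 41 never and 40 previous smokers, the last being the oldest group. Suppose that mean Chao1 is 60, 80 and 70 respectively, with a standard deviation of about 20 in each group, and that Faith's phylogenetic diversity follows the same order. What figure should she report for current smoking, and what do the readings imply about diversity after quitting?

If I imagine this estimate proving wrong despite clean blanks, I look first at the pooling, because blanks cannot reveal differences between patients. The gap between current and never smokers is 20 Chao1 units, a full standard deviation, and a confounder contributes roughly its own effect multiplied by its imbalance between groups.

Iron deficiency is the obvious imbalance. Even if all 15 patients were never smokers, they would make up 37% of that group and would need richness about 55 units above everyone else's to explain the gap. Split evenly between never and previous smokers, they would need about 110. Neither is plausible with a standard deviation of 20. For Crohn's disease or proton pump inhibitors, a generous illustration of a 30-percentage-point imbalance and a 20-unit effect gives only 6 units. Sex and body mass face the same arithmetic. Together these could move the estimate, but erasing it would take several strong effects acting in the same direction. I would check it with an adjusted model and within functional dyspepsia alone.

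I am more cautious about previous smokers, because their differences are half as large and they are the oldest group. A few units due to age would matter more here. They sit 10 above current smokers, with a 95% interval of roughly −1 to 21, and 10 below never smokers, with an interval of roughly 1 to 19. Nobody is being measured before and after quitting.

I would have her report mean Chao1 as 20 units, or 25%, lower in current than in never smokers, with a 95% interval of roughly 9 to 31 units. This is an unadjusted association at 1000 reads, supported in direction by Faith's diversity. Previous smokers are 12.5% below never smokers, which is consistent with partial recovery after quitting but does not demonstrate it.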